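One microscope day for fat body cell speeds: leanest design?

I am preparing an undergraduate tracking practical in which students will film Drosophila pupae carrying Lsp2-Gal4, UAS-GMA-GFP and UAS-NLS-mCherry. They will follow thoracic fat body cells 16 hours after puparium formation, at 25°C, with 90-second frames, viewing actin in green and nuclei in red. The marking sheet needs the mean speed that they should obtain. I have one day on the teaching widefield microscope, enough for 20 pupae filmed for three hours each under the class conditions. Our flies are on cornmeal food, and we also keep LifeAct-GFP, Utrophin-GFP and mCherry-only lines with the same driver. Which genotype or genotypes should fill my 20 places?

The number on the marking sheet has to predict what students will measure, so the comparison that matters is between your reference pupae and theirs. Genotype, food, stage, temperature, microscope and frame interval can all be identical. Any place given to another line introduces a difference that the class will never encounter.

The strongest argument for using those lines is that GMA binds actin and could alter motility when overexpressed. Every class pupa would share that effect, and no comparison within the genotype would expose it. That would matter if you were reporting the speed of unperturbed fat body cells. Here, any effect belongs in the expected answer. LifeAct and Utrophin have their own potential to disturb actin, and even a clear difference from mCherry-only pupae would not change the number you should mark against.

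The imaging has similar limitations. Widefield tracking loses movement in depth, 90-second frames cut corners from curved paths, and uncertainty in nuclear position adds apparent displacement. Three hours of illumination could slow the cells, and their behaviour may change as the pupae develop. All of these carry over to the students because you are filming under class conditions for the same duration. Correcting them would make your reference less representative.

What remains is sampling variation. Cells within a pupa share its age, mounting and condition, so the effective sample size is closer to the number of animals than the number of tracks. Splitting 20 places among four genotypes would leave five relevant animals and roughly double the standard error. A single day cannot capture variation between batches, but additional genotypes would not capture it either.

Fill all 20 places with Lsp2-Gal4, UAS-GMA-GFP, UAS-NLS-mCherry pupae. Track them as the students will, and put the average of the pupal means on the sheet, with the spread between pupae setting the marking tolerance. I am confident this is the best use of your day.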